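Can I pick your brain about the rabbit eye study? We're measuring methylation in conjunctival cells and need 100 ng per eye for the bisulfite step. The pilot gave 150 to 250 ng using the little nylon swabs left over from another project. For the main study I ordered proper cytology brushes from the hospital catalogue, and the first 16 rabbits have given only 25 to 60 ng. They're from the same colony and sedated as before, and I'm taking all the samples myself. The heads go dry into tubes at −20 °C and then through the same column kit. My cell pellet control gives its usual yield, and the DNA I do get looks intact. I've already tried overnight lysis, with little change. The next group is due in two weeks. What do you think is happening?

My bet is the change to brushes. Your pilot swabs were probably flocked nylon, which can recover several times more DNA from conjunctiva than a stiff brush, enough to explain your drop. Stiffness helps detach cells, but the device also has to reach, hold and release them. A small swab's dense, short fibres probably do that better, while standard cytology brushes have sparse bristles designed for the cervix and may contact little of a rabbit's conjunctiva. The normal pellet control, intact DNA and unhelpful overnight lysis all point to fewer cells reaching the lysate.

1. Get the pilot swab's details from the other project and order the same product today.
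2. The gap may differ with species and brush model, so check it. On three or four rabbits with uninflamed eyes, if your protocol allows, use a swab in one eye and a brush in the other, alternating sides, and extract them in the same batch. If the swabs give 150 ng or more again, switch back.
3. Check whether cells are staying on the brush. Make sure buffer covers the whole head, vortex hard and spin it out in a basket. Twirling a fresh brush straight into lysis buffer avoids cells drying on.
4. If both devices do poorly, compare sampling technique and any eye drops or lubricant against the pilot.

Keep the first 16 rabbits' extracts, since many bisulfite kits accept 25 to 60 ng, although you'd need to validate that input in your assay. Otherwise, resample once the eyes have recovered. Record the device for every sample, because different collectors can recover different cell mixtures and shift methylation.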